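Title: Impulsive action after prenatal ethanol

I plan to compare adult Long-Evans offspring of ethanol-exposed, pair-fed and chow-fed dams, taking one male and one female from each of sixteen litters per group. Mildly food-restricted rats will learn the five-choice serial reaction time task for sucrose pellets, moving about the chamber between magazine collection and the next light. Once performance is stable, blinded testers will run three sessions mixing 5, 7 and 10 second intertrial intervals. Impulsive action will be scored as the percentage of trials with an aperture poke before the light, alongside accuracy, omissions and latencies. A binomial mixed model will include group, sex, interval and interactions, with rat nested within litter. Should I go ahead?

Premature poking can reflect weak response inhibition, but it can also reflect hunger, poor learning or altered timing, and prenatal ethanol could plausibly affect each. Training to stable performance reduces the learning concern. Pair-fed dams help separate ethanol from reduced maternal intake, while chow-fed dams reveal effects of pair-feeding itself. Omissions, accuracy and latencies should expose substantial motivational, visual or motor differences.

Timing deserves attention because rats trained at a fixed interval may learn to respond when the light is expected. Mixing 5, 7 and 10 second intervals makes that strategy less useful and challenges waiting, while three sessions allow limited adaptation. Longer intervals naturally offer more opportunity to respond early, but all groups face the same intervals, and the model includes the interaction between group and interval. Altered timing could still contribute to an effect without invalidating its description as premature action.

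General hyperactivity is another possibility, since the rats move freely between the magazine and the apertures. Movement alone is not scored, however. Unlike a task requiring a sustained hold, this one lets a restless rat turn or wander without penalty, and an error requires a directed poke. The accompanying latencies would help show whether one group simply collects its reward and responds faster.

The score also suits the analysis. Each trial either contains a premature poke or does not, so repeated pokes cannot inflate it, and differing trial totals are accommodated by the binomial denominator. Ethanol is assigned to dams, and nesting rats within sixteen litters per group respects that structure while allowing the sexes to be compared.

None of these concerns appears strong enough to require a change. With fairly high confidence, the study should go ahead as planned, with a low risk of a misleading comparison of impulsive action as this task defines it.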